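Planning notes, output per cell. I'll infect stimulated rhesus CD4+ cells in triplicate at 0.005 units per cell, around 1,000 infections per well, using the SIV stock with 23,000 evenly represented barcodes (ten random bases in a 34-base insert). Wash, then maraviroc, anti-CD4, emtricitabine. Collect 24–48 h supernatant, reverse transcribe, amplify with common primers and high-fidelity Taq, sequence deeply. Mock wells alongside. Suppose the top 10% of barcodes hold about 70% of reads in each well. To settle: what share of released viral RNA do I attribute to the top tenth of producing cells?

I first need each barcode to stand for one infected cell. With 1,000 infections drawn from 23,000 even barcodes, roughly 2% of observed barcodes will be shared between cells, too few to create this skew. At 0.005 units per cell, double infections are negligible, and the drugs and antibody block further spread.

Could amplification distort the shares? The templates have identical lengths and primer sites and differ at only ten bases, so bias should be small beside the roughly twentyfold gap between the top tenth's average and everyone else's.

My remaining worry is the denominator, since leftover inoculum and sequencing errors add faint barcodes that aren't producing cells. Washing and changing the medium at 24 hours should leave these at low counts. If they swelled the list to 10,000, its top tenth would hold nearly all the reads, which I don't see. Smaller inflation could still matter, so I'd collapse error variants, remove the background floor and confirm that roughly 1,000 barcodes remain.

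I'd attribute about 70% of the viral RNA released between 24 and 48 hours to the top tenth of detectably producing cells. That describes this window, including differences in when cells start or die, and need not match lifetime output.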